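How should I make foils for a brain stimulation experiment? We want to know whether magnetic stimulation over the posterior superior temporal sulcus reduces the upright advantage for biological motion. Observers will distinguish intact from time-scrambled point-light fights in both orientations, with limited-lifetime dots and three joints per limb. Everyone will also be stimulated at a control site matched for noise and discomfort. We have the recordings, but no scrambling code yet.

Best answer. People will warn you that the pulses are distracting, but your matched control site covers that.

The open issue is whether the process you hope to disrupt is what gives the task its upright advantage. A process that responds equally to the right and wrong answers offers little help in choosing, so weakening it may cost nothing.

The tempting foil has each limb shifted in time as one piece. Such a figure probably still reads as a human being, leaving inversion to degrade it along with the target. In fight displays, those foils give roughly equal upright and inverted thresholds without any stimulation. You would have no advantage to reduce at either site, and could wrongly dismiss the region.

Scramble among the joints of each limb instead. Drop the head and choose three limbs at random, for intact figures too. Take a segment of duration S, about 1.5 seconds, independently of the target segment. At strength k, draw three offsets between −kS/2 and +kS/2, and reuse them in every limb, reshuffling which joint gets which. Invert both alternatives on inverted trials, and fit 75 percent correct thresholds from separate staircases. Without stimulation, expect the inverted threshold to be around twice the upright one, and establish this in your observers before booking the stimulator.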